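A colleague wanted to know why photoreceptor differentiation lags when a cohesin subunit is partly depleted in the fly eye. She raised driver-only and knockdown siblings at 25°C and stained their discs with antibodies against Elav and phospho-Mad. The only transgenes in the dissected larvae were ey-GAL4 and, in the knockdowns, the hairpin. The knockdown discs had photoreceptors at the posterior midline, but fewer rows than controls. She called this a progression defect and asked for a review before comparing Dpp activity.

Her reading is sound, and she can go ahead. Such a diagnosis becomes doubtful when the animals also carry a pathway reporter, such as dpp-lacZ. A reporter that healthy tissue tolerates can worsen a partial knockdown until poor progression looks like failed initiation. Her larvae carry only the driver and hairpin, and the antibodies were applied after fixation, so there is no reporter effect to test.

The work should proceed as usual:

1. Score stage-matched discs of both genotypes. Record the fraction with a furrow, the eye field area, and the Elav-positive area divided by the eye field area.

2. Keep the classification, since posterior medial photoreceptors show that initiation occurred. Inspect the edges too, because a lag there suggests impaired reinitiation along the lateral margins. Weakening the knockdown at 18°C may make this clearer.

3. Compare phospho-Mad in discs stained together and imaged with identical, nonsaturating settings. Subtract background, measure the intensity and width of the band at the furrow, and treat each animal as one replicate. If the signal is unchanged, examine the opposing Wingless pathway.

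4. Test growth and death as explanations. Ask whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 restores differentiation. Cohesin's role in division does not by itself show that a shortage of cells causes the lag.

5. Confirm that the phenotype belongs to the target gene, using an independent hairpin and an RNAi-resistant rescue transgene.

Her existing two genotypes are the right ones for the Dpp comparison, and she can begin measuring the slides she has.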